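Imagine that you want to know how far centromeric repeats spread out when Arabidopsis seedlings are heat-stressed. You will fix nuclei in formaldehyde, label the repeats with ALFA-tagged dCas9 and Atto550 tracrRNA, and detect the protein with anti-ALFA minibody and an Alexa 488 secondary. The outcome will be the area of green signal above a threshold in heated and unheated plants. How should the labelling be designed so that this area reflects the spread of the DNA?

The most important step is to put twelve tags on dCas9, six at each terminus. The reason follows from how a pixel gets its brightness.

Write green intensity as G = dq + B, where d is the number of bound complexes in the pixel, q is antibody signal per complex and B is background. The pixel counts only if G exceeds the threshold T, which requires d > (T − B)/q. Decondensation lowers d, so dispersed repeats can drop out and the spread can be underestimated. Doubling q halves the density needed, provided background stays constant.

Red tracrRNA signal also follows d, so the background-corrected green-to-red ratio tracks q. You might expect it to level off after a few tags. It actually rises nearly proportionally from three to twelve, likely because longer arrays hold more minibodies. Thus 6+6 gives about twice the ratio of 3+3. GGGGS linkers do not measurably raise it for six N-terminal tags. Nor should you extrapolate to 12+12, which to the eye gives weaker centromeres and more background, with the explanation still open.

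The ratio can also rise because red falls, so proceed as follows.

1. Purify 3+3 and 6+6 and inspect them on a gel. Retain the linkers in 6+6, since the effect of removing them is undetermined.
2. Wash slides in 0.2% Triton X-100 in Tris-HCl (pH 9.0) for 30 minutes at 37°C.
3. Apply equimolar ribonucleoproteins, with a no-guide control, then post-fix and block with 4% BSA. The need for the pre-wash and block is unproven.
4. Incubate in minibody at 1:500 and then anti-rabbit Alexa 488 at 1:100, for one hour each at 37°C.
5. Record green, red and background separately under identical exposures.

If shrinking red accounts for the higher ratio, re-purify or work with 3+3. If green roughly doubles with stable red and background, measure heated and unheated nuclei with 6+6 at the same threshold.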